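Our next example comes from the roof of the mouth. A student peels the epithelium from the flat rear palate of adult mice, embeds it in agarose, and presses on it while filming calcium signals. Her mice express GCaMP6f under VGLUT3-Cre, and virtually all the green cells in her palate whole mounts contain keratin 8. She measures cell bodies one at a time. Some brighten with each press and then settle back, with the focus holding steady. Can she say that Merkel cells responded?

Yes, she can. You would hesitate if the indicator were sitting mostly in other epithelial cells, as can happen with Atoh1-CreERT2 in the adult mouth, or among the scattered cells that VGLUT3-Cre labels in gingiva. Non-Merkel cells respond to pressure too, so a flash would not identify its source. But look at what she has. She is measuring single palatal cells, and her label coincides with the Merkel marker. She should subtract background, divide each cell's fluorescence change by its baseline, and report Merkel cell responses just as she intended.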